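Read hastily, a longer transcript means an earlier start site. But when polymerase is halted by omitting a nucleotide, it sometimes runs on to the next stop, and a late starter reaches the same length. My general takeaway is that different products can hide at one size until another property is measured.

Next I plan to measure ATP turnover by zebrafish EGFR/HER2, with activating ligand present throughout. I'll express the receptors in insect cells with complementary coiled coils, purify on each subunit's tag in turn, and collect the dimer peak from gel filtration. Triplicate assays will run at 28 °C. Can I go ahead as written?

My elution volume corresponds to RNA length, and ligand-driven EGFR homodimers to the read-through product. I could overcount heterodimers and give them someone else's rate, whether faster or slower. Here, though, there is no known leak to fix. Sparse evidence says that EGFR/HER2 can emerge from all these steps about half homodimer, and how is unexplained. The fish proteins may do likewise.

So I'll measure composition first, using quantitative mass spectrometry for the molar EGFR:HER2 ratio, R. Assuming just two species, the heterodimer fraction is 2/(R + 1). Replacing EGFR's dimerization arm can disrupt homodimers while preserving HER2 pairing and phosphorylation, so I'll test that in the fish pair. Until composition is known, I'll report only the preparation's activity.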